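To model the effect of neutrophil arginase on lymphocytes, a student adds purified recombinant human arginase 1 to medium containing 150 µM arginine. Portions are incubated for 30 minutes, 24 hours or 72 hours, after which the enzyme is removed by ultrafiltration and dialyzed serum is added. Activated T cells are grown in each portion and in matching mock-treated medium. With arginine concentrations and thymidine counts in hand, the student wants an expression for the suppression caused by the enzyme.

Begin with what can change the counts. Write them as C = K × S × f(A), where K is the donor's response in mock-treated medium, S is any added stimulation, and f(A) is the fraction of that response supported by arginine concentration A.

When living neutrophils condition a medium, S rises above one within minutes, while A takes days to fall far enough to dominate. Harvests from the first day can then exceed control, and a simple ratio mixes two opposing effects.

Here the enzyme is recombinant and no neutrophil has touched the medium, so S = 1. It follows that C/K = f(A), and the ordinary calculation holds:

Percent suppression = 100 × (1 − treated counts / mock-treated counts).

Calculate this within each T cell donor, using the mock portion incubated for the same time, and plot it against measured arginine. Portions that retain ample arginine should lie near zero, with suppression increasing as arginine becomes limiting. The student can read the curve directly as the effect of the enzyme treatment.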